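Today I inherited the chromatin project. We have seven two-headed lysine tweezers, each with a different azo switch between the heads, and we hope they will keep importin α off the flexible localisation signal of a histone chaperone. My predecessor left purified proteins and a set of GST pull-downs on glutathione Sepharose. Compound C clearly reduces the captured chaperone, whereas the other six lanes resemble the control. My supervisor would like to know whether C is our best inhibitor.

The usual reading would make C the winner, but it assumes that all seven compounds stayed in solution. Tweezers like ours can coat Sepharose, lowering their free concentration or attaching chaperone directly to it. C may merely be the one that avoids the resin. I will look for persistent yellow colour and compound-dependent chaperone capture on beads without bait.

To compare all seven fairly, I need a dye-labelled signal peptide and anisotropy titrations. Adding tweezers to ready-made complex is tempting, but could give more false negatives. Instead, I will preincubate 50 nM peptide with 20 µM compound, one isomer at a time, then add increasing importin from a stock containing those same concentrations. A solvent series will provide the baseline.

Quadratic binding fits will give apparent KD values, which I will divide by the baseline KD. The biggest repeatable increase wins, once I have checked for aggregation and dye artefacts. This approach has had little testing for close rankings, so I will extend unsaturated curves and report a tie wherever the confidence intervals cannot separate compounds.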